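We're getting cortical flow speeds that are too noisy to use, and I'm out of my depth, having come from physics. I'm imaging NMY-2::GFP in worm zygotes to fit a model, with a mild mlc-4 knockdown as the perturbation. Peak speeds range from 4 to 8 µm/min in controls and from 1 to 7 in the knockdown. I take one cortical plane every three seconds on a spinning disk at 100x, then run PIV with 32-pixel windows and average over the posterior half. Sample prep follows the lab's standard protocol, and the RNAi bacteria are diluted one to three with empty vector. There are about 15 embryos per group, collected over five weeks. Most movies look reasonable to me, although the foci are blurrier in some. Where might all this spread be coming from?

My best bet is variable mounting and temperature, with uneven RNAi adding spread in the knockdown. Your control speeds are plausible, and 1 to 7 µm/min looks like a mix of strongly affected and nearly normal embryos, which is common with diluted feeding.

Compression changes the flow and how much cortex is in focus, which could explain the blur. Mount with 20 µm spacer beads and hold the temperature within a degree, measured at the stage. For RNAi, use fresh cultures mixed at matched density, start with L4 larvae and fix the feeding time, say at 24 hours. Image controls in every session.

Analysis may contribute too, because peaks amplify noise and the posterior loses myosin foci as flow proceeds. Mask empty regions, align movies to flow onset and average over one to two minutes of established flow.

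Before collecting more, compare PIV with kymograph slopes in three sharp and three blurry movies. Disagreement points to tracking. If they agree, plot speed by date: shifts in both groups suggest temperature or mounting, while shifts only in the knockdown suggest RNAi. If the knockdown stays broad, fit embryos individually and treat them as a range of doses.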